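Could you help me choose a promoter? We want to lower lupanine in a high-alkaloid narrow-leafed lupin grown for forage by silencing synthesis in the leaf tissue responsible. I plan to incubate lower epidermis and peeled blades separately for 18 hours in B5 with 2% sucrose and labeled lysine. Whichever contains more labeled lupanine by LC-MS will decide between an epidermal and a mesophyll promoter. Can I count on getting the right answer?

That comparison could send you to the wrong promoter. Six hours in that medium is enough for lower epidermal peels to lose nearly all their alkaloids, so an active epidermis might look idle.

Instead, detach leaves from plants aged four to six weeks and keep their petioles in aqueous 5 mM ¹³C₆,¹⁵N₂-L-lysine. Give controls ordinary lysine. At 0, 6, 10, 18 and 24 hours, peel replicates and immediately freeze each fraction. Compare labeled lupanine and percent labeling, using labeled lysine to judge differences in supply. Remember that your peeled blades still carry upper epidermis, so their signal cannot simply be credited to mesophyll.

Is this certain to work? No. It works for lupanine, but both the method and the loss are known from a single cultivar, and it isn't established that it beats feeding peels. It also leaves rapid import possible.

Add biosynthetic gene qPCR on freshly frozen fractions and mass spectrometry imaging at 6 and 10 hours. Order the epidermal construct if those results and the labeling all point there.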